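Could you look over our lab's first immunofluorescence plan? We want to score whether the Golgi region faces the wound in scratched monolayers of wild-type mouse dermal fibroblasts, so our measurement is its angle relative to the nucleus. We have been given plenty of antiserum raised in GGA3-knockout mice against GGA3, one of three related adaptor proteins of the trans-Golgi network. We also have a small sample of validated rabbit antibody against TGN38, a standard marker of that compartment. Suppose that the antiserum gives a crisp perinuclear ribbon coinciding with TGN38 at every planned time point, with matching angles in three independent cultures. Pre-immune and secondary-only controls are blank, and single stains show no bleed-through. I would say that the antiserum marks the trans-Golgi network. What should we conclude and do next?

I need to work out whether this antiserum can be trusted to give an angle. My first doubt is what it binds. A knockout mouse has never become tolerant to GGA3, so it may respond to much of the protein, possibly including surfaces that resemble GGA1 and GGA2. It still makes those two, which should limit such antibodies, but I cannot exclude them, and overlap with TGN38 would not distinguish the three.

Would that change the measurement? All three adaptors sit at the trans-Golgi network, so a mixture would point in the same direction. Even an unrelated antigen would serve if it reliably occupied that ribbon. The claim is that the serum marks a compartment, and that has been compared directly with a validated marker. Staining knockout cells would test molecular specificity, on which nothing here depends.

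A more relevant worry is that GGA proteins, as I know from their general biology, cycle on and off membranes. Wounding might shift them towards endosomes or the cytosol and drag the apparent centre away from the Golgi. But the ribbon stays crisp and coincides with TGN38 at every planned time point, and the angles themselves agree in three independent cultures. That is exactly where such a shift would have shown up.

Could the agreement be artificial? Bleed-through would produce perfect overlap, but the single stains exclude it. A mouse serum on mouse cells makes me think of background from the secondary antibody, yet cultured fibroblasts make no immunoglobulin and the secondary-only control is blank. The blank pre-immune serum also disposes of reactivity that predates immunisation. Finally, the trans-Golgi network is only one part of the organelle, but it lies against the stacks, close enough for scoring which side of the nucleus the Golgi region occupies.

None of my doubts survives, and I am confident that the antiserum marks the trans-Golgi network in these fibroblasts under these conditions. The lab should describe it as a marker validated against TGN38 and go ahead with the scratch experiment, scoring angles with the plentiful antiserum.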